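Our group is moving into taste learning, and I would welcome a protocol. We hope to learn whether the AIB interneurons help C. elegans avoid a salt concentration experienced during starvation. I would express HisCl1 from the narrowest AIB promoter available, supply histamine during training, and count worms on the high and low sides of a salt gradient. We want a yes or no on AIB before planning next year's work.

Build two lines, one narrow and one covering AIB along with other neurons. A narrow line can give you a useful yes, but its no is weak. The precedent is AIA in aversive butanone learning, where restricted lines keep learning, a broad line almost stops, and removing the channel from AIA in that line restores learning. Whether a broad driver helps for AIB and salt is unknown, which is why you should run both.

First, coexpress GFP with each transgene and identify the labeled cells. Favor a broad driver that spares the salt-sensing neurons.

Second, verify silencing independently of learning, for example by comparing AIB calcium activity with and without histamine. If the narrow line responds poorly, stronger expression is the first thing to try.

Third, give both lines and wild type your salt training and its mock version, each with and without histamine. Start at 10 mM. Rinse well and use gradients containing no histamine.

Fourth, take the difference in salt preference between mock and trained animals as the learning score. Each line must learn properly without the drug, and drug-treated mock animals must navigate normally.

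Fifth, if the defect appears only with the broad driver, keep that line and remove AIB from its effect. Coinject sense and antisense HisCl1 plasmids at the same concentration under an AIB promoter, then see whether animals can learn with histamine present during training.

Sixth, aim an equivalent pair at GFP. The RNA can spread, so inspect every labeled cell, bearing in mind that losses are easy to miss in dim ones.

Plan next year around AIB if the narrow line gives a controlled defect or if AIB knockdown rescues the broad line. If a working knockdown fails to rescue, turn to the broad line's other neurons. If neither line is impaired despite verified silencing, give AIB low priority.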